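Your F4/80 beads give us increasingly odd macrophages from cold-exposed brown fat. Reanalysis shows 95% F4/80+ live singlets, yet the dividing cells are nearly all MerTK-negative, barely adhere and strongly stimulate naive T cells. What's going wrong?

My best bet is that the beads are also capturing dendritic cells, and that these make up most of your dividing fraction. Monocyte-derived DCs express F4/80 and expand in cold-exposed brown fat, and some cDC2s carry it too. Lack of MerTK, weak adherence and strong stimulation of naive T cells all fit DCs. If I suggested F4/80 beads alone would give pure macrophages, that was wrong. Your 95% only confirms that they selected F4/80+ cells, and cold may be shifting the mix within that population.

The quickest check is to stain the unselected digest and bead fraction from cold and control mice for CD45, CD11b, F4/80, CD64, MerTK, CD11c, MHCII, CD209a, CD26, Ly6C and Siglec-F, plus viability and Ki67 or EdU. Gate on the dividing cells first and ask what they are. DCs should be CD11c+ and MHCII-high outside the CD64+ MerTK+ gate. CD11b with CD209a points to the monocyte-derived subset, which can carry some CD64, while high CD26 with little CD64 favours conventional DCs. Zbtb46 or Flt3 expression in sorted cells would support DC identity.

The next possibility is recently recruited monocytes that haven't yet acquired MerTK. They'd be Ly6C+ or CCR2+, with some CD64 and little CD26, though they're usually poorer at priming naive T cells. Loss of MerTK during digestion is less likely, because it wouldn't explain the priming. If your nondividing macrophages stain well in the same tube, you can largely dismiss it. Eosinophils also come through on F4/80 beads and are worth excluding, but wouldn't account for this behaviour.

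For the next prep, enrich with CD45 beads or sort directly, taking live CD64+ MerTK+ cells after excluding Siglec-F+, Ly6G+ and Ly6C-high cells. Use a 100 µm nozzle, and collect the DCs alongside so you can see which fraction carries the proliferation and T cell stimulation. Without a sorter, try anti-MerTK with anti-fluorochrome beads and check purity using CD64.

Hold off calling this cold-induced macrophage proliferation until you've recounted dividing CD64+ MerTK+ cells per depot, ideally in unselected digests. Macrophages here probably accumulate mainly by recruitment while DCs do most of the dividing, but that isn't settled. Give a two-hour EdU pulse around days three to four of cold, and claim macrophage proliferation only if labelling rises with DCs excluded. Until then, label your counts and cycling data "F4/80+ myeloid cells".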